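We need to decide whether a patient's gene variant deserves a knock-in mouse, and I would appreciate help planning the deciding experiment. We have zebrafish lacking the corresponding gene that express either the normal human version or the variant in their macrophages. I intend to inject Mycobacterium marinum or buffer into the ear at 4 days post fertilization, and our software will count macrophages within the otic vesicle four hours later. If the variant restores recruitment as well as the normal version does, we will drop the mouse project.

Move the injections to 3 days post fertilization if you want to keep that software's boundary. By day 4, macrophages enter less readily and cluster around the vesicle, so similarly low counts could make a faulty variant look functional. This rests on qualitative imaging, so film a few ears yourself. If day 4 is unavoidable, add the cells in a surrounding band, fixed beforehand at the distance where macrophage densities in infected and buffer-injected wild types converge. Subtract each line's buffer mean from its infected mean, and judge rescue from those values.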